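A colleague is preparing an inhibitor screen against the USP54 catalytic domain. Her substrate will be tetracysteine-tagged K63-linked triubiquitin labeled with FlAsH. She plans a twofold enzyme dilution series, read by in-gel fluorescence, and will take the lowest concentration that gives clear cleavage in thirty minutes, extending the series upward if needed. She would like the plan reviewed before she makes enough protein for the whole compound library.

The substrate needs attention before the titration. FlAsH labeling slows cleavage of this chain by USP54, perhaps through interference from the attached dye, and the tag alone does not account for the effect. A dilution series on labeled chains cannot reveal this, because every lane has the same handicap. She would take the enzyme for weaker than it is and build the screen around extra protein, which wastes material and can blur differences between potent inhibitors.

Her first experiment should be three parallel reactions containing FlAsH-labeled chains, tagged chains without dye, and native chains. Each should have 3 µM triubiquitin and 300 nM enzyme in the screening buffer. She should sample them at the same times and stain with Coomassie, so that all three are read in the same way. Similar rates would justify keeping the label. If the FlAsH reaction trails, she should replace the substrate as follows.

1. Prepare an acceptor ubiquitin cut back to residue 75 and extended by a cysteine and an alanine. This puts one labeling site at the C terminus of the proximal ubiquitin.

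2. Enzymatically couple 180 µM K63-linked diubiquitin to a tenfold excess of the acceptor, and purify the resulting triubiquitin.

3. React it with 1.1 equivalents of TAMRA–maleimide for one hour at room temperature in PBS containing 1 mM TCEP.

4. Stop the reaction with 5 mM DTT, and clear the surplus dye by dialysis and then size exclusion.

5. Repeat the three-way time course with the new chains, their unlabeled precursor and native chains. USP54 cleaves TAMRA chains well enough for an assay, but a gain in speed over FlAsH should not be assumed.

My recommendation is to postpone the large protein preparation, run the substrate comparison now, and do the dilution series on the labeled chain that is cleaved at close to the native rate.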